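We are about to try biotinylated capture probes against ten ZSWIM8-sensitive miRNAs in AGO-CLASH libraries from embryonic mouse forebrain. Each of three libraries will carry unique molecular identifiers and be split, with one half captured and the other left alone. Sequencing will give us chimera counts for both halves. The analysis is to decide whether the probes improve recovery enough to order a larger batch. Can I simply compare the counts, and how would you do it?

Yes, compare the counts. They become a doubtful guide when you use them to choose degradation triggers, since among conserved, well-paired sites from embryonic mouse tissue they poorly predict activity in fibroblasts. Experience with that varies by lab, and it calls for checking known triggers in one's own data. Your decision is about recovery, which counts measure directly. I would proceed as follows.

1. Split each library before capture. Keep the remaining handling as similar as you can, and sequence the paired halves together.

2. Process all six samples with identical trimming, mapping and chimera-calling settings. Apply no conservation or 3′ pairing filters, because those would throw away real chimeras that the probes recovered.

3. For each targeted miRNA, sum its chimeric reads, divide by the sample's total usable reads and multiply by one million.

4. Divide that value in the captured half by the value in its untreated partner to get fold enrichment. Where the untreated half has very few reads, treat the ratio as rough. Where it has none, report the two counts without a ratio.

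5. Repeat the calculation for several untargeted miRNAs, avoiding close relatives that the probes might also catch. Their share should generally fall as the targeted share rises.

6. Downsample each pair to equal depth, collapse duplicates using the molecular identifiers, and compare the numbers of distinct chimeras. This tells you whether capture delivers more molecules for the same sequencing effort, or just more copies of a few.

7. Compare the three pairs one miRNA at a time, so that a single abundant miRNA cannot conceal a failing probe.

Order the larger batch of every probe that consistently raises both normalized counts and distinct chimeras, and redesign the others.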